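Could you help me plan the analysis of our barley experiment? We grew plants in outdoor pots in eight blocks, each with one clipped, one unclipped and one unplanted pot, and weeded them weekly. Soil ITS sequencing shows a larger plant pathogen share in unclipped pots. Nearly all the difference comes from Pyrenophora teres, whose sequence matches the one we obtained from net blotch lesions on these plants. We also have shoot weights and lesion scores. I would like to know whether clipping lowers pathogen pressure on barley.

You can go ahead with the standard guild analysis. A pathogen total misleads when its response comes from a fungus living on another plant, such as moss left after weeding. Your responding fungus is a known barley pathogen found in your own plants' lesions, so that concern does not apply. Keep it in the analysis, however dominant it is.

1. Check sequencing depth and extraction blanks, then calculate each pot's pathogen share as pathogen reads divided by total fungal reads. Treat the pot as the replicate.

2. Compare clipped with unclipped pots. A negative binomial model of pathogen counts, with treatment and block as predictors and log total fungal reads as an offset, is suitable. Check the residuals and report the treatment ratio with its confidence interval. Show the unplanted pots as the soil background.

3. Fit the same model to each reasonably common pathogen genus, and apply a false discovery rate correction. This gives the Pyrenophora response its own estimate.

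4. Compare pathogen richness and Shannon diversity at equal sampling depth. Read these alongside abundance, because a decline in the commonest fungus can raise evenness without adding any species.

5. Test whether lesion scores also fall under clipping, comparing leaves of similar age. Read shares are relative, so use quantitative PCR if you want to claim that there is less fungus per gram of soil.

6. Explore mechanisms. Relate the pathogen share to shoot weight within treatments as a first look at tissue supply. Clipping may also remove infected leaves, dry the canopy or induce defences, and separating these will take a follow-up experiment.

If the soil model and the lesion scores agree, you can reasonably report that clipping reduced pathogen pressure on barley, chiefly from the net blotch fungus.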